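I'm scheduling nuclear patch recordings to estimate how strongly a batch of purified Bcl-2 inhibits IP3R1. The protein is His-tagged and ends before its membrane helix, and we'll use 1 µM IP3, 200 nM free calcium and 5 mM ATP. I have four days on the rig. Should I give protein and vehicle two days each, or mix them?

Reply: Before dividing the time, I considered whether a trimmed protein would leave you an effect to measure. Removing a membrane attachment can cost a protein the contacts or alignment that it relies on. In yeast tests of protein binding, for instance, real pairs can disappear when one loses its anchor, possibly for that reason. Anchorless Bcl-xL similarly fails to inhibit your channel.

But the trouble arises only when activity depends on the deleted part. You are using purified Bcl-2, which does inhibit without its anchor in nuclear patches at this IP3 concentration.

Keep your construct, and spend all four days on the planned comparison. Interleave protein and vehicle in random order each day, so that differences between nuclear preparations affect both groups. Calculate one open probability per patch, and compare the groups with day as a blocking factor.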